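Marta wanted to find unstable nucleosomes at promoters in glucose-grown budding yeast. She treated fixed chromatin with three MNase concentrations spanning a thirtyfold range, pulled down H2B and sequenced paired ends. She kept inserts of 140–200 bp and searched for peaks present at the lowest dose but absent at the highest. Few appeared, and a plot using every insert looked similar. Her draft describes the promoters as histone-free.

Neither plot supports that description. A fragile nucleosome is already cut internally at the lowest dose, so Marta's filter removed its DNA. Restoring every insert hardly helps, because short pieces may be only a few percent of that library and intact nucleosomes overwhelm them.

She should return to the alignments, disable any minimum-length default and extract fragments under 140 bp, checking that this boundary sits just below the mononucleosome peak. The essential step is to profile these fragments alone in the lightest digest, as counts per million short fragments. The 140–200 bp class gets its own denominator, as does each class at every other dose.

She can then call short-fragment peaks, require at least five fragments, and retain those that either overlap no ordinary nucleosome or have at least fourfold more normalized short than mononucleosomal signal in the lightest digest. A fragile particle should fill the promoter trough at the lowest dose and fade as enzyme increases. At the highest dose, short fragments should simply trace the ordinary array.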